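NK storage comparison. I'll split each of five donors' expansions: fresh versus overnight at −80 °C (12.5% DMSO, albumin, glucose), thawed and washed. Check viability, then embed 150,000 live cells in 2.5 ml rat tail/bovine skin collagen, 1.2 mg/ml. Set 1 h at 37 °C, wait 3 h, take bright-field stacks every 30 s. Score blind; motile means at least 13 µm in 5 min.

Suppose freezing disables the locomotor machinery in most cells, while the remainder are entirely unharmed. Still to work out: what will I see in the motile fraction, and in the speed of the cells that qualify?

Let's draw the thawed sample as two groups. The disabled cells sit still or wobble, while the unharmed ones behave like fresh cells. If, for illustration, 30% of fresh cells qualify and freezing disables 80% at random, we get 6% motile. Those cells come from the same speed distribution as before and face the same cutoff, so their average speed is unchanged.

Could disabled cells sneak over the line and drag that average down? They would need to travel 13 µm, more than a cell diameter, in five minutes. In a gel that has had four hours to set and settle, passive jiggling should fall well short. Cells that die after our viability check would likewise stay in the nonmotile group.

We might also wonder whether the difference belongs to this particular collagen, since pore size and adhesion affect migration. They will certainly influence the absolute numbers. To change our comparison, though, the gel would have to stop nearly all fresh cells or treat unharmed thawed cells differently. Collagen at 1.2 mg/ml permits NK migration, both samples meet the same matrix, and we have stipulated that the spared cells are normal. Another matrix would not repair a disabled motor either.

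So we should see the motile fraction fall sharply, roughly to the fresh value multiplied by the proportion spared, while the qualifying cells move at about the same speed as qualifying fresh cells from that donor. Speed averaged over all cells will fall, because more of them are stationary.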